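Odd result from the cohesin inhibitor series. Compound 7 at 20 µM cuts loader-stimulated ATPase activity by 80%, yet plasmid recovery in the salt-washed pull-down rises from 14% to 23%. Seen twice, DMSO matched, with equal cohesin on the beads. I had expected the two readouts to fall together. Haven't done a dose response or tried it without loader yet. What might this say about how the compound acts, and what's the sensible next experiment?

My best guess is that compound 7 allows ATP binding and DNA capture but slows hydrolysis or product release, so cohesin accumulates on DNA. Before hydrolysis, cohesin and loader already encircle DNA in a clamp that survives cold salt washes, so recovery can rise even while completed loading falls. The compound could also slow unloading of fully loaded rings or, less interestingly, aggregate protein with DNA.

I'd next run DMSO and 20 µM compound in complete, no loader and no ATP reactions, then follow up in this order:

1. Check dependence. Extra recovery without ATP suggests sticking or aggregation, so repeat with spun compound, 0.01% Triton X-100 and beads lacking cohesin. An ATP-dependent gain without loader points to cohesin as the target.
2. Split the washed complete reactions between ice and 32°C for an hour in 500 mM NaCl without compound or nucleotide. Losing the gain on warming, with cohesin still on the beads, favors a stalled clamp, while keeping it favors stable loading. Then linearize the surviving DNA, which should release it if entrapped. Linearization alone can't separate the states, since both release cut DNA.
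3. Titrate from 0.3 to 60 µM in both assays, including basal ATPase. Matching midpoints support one mechanism. If your ATPase assay is enzyme-coupled, check with ADP that the compound doesn't inhibit detection.

If the extra complexes are stable, add compound after loading and follow release with ATP and competitor DNA to test for slower unloading.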